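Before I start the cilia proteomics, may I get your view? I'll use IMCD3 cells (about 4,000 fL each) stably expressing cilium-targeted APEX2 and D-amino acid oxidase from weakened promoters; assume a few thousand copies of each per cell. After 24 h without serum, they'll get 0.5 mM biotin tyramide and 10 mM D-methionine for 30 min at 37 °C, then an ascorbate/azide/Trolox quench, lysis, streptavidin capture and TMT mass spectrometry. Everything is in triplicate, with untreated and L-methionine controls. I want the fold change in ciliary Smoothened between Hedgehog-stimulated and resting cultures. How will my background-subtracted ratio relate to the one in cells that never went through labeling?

Let's follow a cell from the moment D-methionine arrives and the oxidase starts making peroxide. Could that stress the whole cell? Taking roughly 3,000 enzymes at a generous 100 turnovers per second, we get 300,000 molecules per second in 4,000 fL, or about 0.1 µM per second. Peroxiredoxins clear peroxide in a fraction of a second, so we expect a steady addition of roughly 1 to 10 nM. We would need ten to a hundred times more before general stress became a serious concern.

Inside the tiny cilium, production is concentrated, but peroxide escapes through the membrane and base within roughly milliseconds to tens of milliseconds, and APEX2 consumes some. We might reach micromolar levels locally, which supports labeling. Some local oxidation is possible, but to alter our ratio substantially it would have to redistribute Smoothened differently between conditions early in the incubation. Bulk Smoothened accumulation and loss generally take an hour or more, so a large shift seems unlikely, provided we keep the cells warm and serum-free, with the Hedgehog stimulus still present.

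Now we follow Smoothened through those 30 minutes. Its chance of being tagged grows with the time it spends near APEX2, so a brief visitor contributes little. Unless tagging approaches saturation, we measure average ciliary occupancy. Stray enzyme could tag some Smoothened elsewhere, which our controls would not subtract, but weak expression and the need for both enzymes to be close together should keep that small. After the quench, the covalent tags preserve the record through lysis.

We should therefore get approximately the fold change present in cells that were never labeled. The exact value will be less certain if resting Smoothened is near background, and ordinary TMT interference may compress it somewhat. We can go ahead as planned, using L-methionine as the background and labeling once the Hedgehog response has plateaued.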